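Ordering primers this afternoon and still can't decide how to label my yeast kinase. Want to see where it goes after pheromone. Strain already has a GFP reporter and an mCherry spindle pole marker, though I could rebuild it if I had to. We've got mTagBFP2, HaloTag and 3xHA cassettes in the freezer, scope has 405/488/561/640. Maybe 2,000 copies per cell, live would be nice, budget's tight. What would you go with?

I'd use a C-terminal HaloTag at the endogenous locus, labelled with JF646 or JFX650. It uses your free 640 channel, needs no rebuild, and gives you a good chance of seeing 2,000 copies live because far-red autofluorescence is low. mTagBFP2 would probably disappear into the background. It can also give yeast fusions a spurious plasma membrane signal in some experiments, which you could mistake for recruitment by pheromone.

Order primers with 40 to 50 bases of homology, dropping the stop codon and keeping a flexible linker, plus a pair to check integration. Tag the N-terminus instead if the C-terminus carries a targeting motif. Confirm that the tagged strain still arrests and shmoos normally.

The catch is that yeast pump out the dye, so order PDR5 deletion primers today too. Start with 100 nM dye for 30 minutes, going up towards 1 µM if needed, and wash before adding pheromone. Labelling just 100 to 200 µl of cells makes one vial last. Include a dye-treated strain without Halo to judge background, and remember that kinase made after the wash will be unlabelled.

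If the dye is too expensive, or pheromone strongly induces your kinase, borrow mNeonGreen and rebuild without the GFP reporter. Keep 3xHA immunofluorescence as the fallback if fixed time points will do. If your cassettes share primer binding sites, one pair will cover both Halo and HA.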